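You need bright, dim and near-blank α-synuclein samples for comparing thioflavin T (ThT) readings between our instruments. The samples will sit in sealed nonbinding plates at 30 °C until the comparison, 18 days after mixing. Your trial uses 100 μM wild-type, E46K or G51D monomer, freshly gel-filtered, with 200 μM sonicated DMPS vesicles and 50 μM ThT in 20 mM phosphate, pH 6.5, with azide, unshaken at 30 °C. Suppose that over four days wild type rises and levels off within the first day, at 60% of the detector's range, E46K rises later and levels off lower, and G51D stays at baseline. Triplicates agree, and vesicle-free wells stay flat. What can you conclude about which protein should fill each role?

After four days, the natural assignment is wild type for bright, E46K for dim and G51D for near-blank. But the comparison happens two weeks after your last reading, so it matters whether those levels are endpoints.

The trial itself looks sound. Gel filtration and flat vesicle-free wells argue against stray seeds, agreeing triplicates argue against chance nucleation, and a plateau at 60% of range is not detector saturation. Azide and good seals should limit microbial growth and evaporation.

If the samples nevertheless came out in the wrong order on day 18, the likeliest cause would be protein that had not finished aggregating. You have only two lipid molecules per protein, and lipid-induced fibrils incorporate lipid as they grow. The early plateau therefore probably marks exhaustion of available lipid, with most of the monomer still in solution and well above its solubility with respect to mature fibrils.

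That leaves plenty of material for a second rise if the early aggregates convert into a form that grows without lipid. Unshaken, nonbinding plates should slow this, but the wells already contain potential seeds, and mutations can affect conversion differently from initiation. E46K could therefore overtake wild type, while wild type would go off scale if its signal merely doubled. Likewise, G51D binds membranes weakly, so its flat trace may simply be a long lag. Over 18 days, I think a shift in at least one sample is too plausible to dismiss.

You can conclude the ranking at four days, but cannot yet assign the roles. Keep this plate sealed at 30 °C and read it through day 18 at unchanged settings, then assign proteins from the levels at that age, accepting only those that are on scale and steady across triplicates over the final few days. I am confident that the extension is needed, though much less sure that the order will actually change.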